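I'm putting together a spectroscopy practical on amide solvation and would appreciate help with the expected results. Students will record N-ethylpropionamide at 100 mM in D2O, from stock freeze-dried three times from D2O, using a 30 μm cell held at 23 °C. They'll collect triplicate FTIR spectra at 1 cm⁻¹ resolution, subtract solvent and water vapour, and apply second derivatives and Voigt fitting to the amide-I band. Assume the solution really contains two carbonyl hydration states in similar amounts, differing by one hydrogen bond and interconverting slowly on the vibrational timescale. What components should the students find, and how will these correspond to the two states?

A hydrogen bond to an amide carbonyl stabilises its charge-separated resonance form and weakens the C=O bond, lowering amide-I by roughly 15 to 20 cm⁻¹. With slow exchange, each hydration state keeps its own frequency, and similar populations give contributions of comparable size.

The main concern is overlap. Each component is likely to be roughly 20 to 30 cm⁻¹ wide, so the raw spectrum may show only one broad or shouldered band. Second derivatives narrow the features, however, and the separation would have to be well below that expected for one hydrogen bond to hide the pair entirely. The signal should be adequate: a rough absorption coefficient of 400 M⁻¹ cm⁻¹ gives an absorbance near 0.1 in this cell. Mild smoothing and careful vapour subtraction will help, although fitted areas will remain less certain than positions.

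Other species could also add components. Residual N-H amide absorbs slightly above the N-D form, but three exchanges and the large excess of D2O should leave only a percent or so, far too little to mimic either state. Amide self-association is likewise minor at 100 mM, where water outnumbers solute by about 550 to one.

Students should therefore find two overlapping Voigt components of comparable area, indicated by two minima, or a minimum and a shoulder, in the second derivative. Rough positions are 1605 to 1615 cm⁻¹ and 1625 to 1635 cm⁻¹. The lower-frequency component belongs to the carbonyl with one more hydrogen bond, plausibly two, and the higher-frequency component to the less hydrated carbonyl, plausibly with one. Their areas will approximate the populations, with the more strongly bonded state somewhat overrepresented because it absorbs more intensely.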